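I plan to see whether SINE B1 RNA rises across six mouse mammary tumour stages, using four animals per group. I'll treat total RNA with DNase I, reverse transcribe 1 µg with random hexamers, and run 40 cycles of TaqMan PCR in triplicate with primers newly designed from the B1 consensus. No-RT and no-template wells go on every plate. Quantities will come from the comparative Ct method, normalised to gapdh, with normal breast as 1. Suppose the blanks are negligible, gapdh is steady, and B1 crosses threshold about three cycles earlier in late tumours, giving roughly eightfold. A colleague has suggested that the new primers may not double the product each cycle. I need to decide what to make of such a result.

Your colleague's concern can be sized directly, since the fold change is the amplification per cycle raised to the power of the Ct difference. Three cycles gives eightfold at perfect doubling, about 6.9-fold at 90% efficiency and 5.8-fold at 80%. Even a poor 60% gives about fourfold. With gapdh steady, a mismatch between the two assays adds little. Clean blanks wouldn't reveal low efficiency, but the reaction would have to be barely working to erase this rise.

If the conclusion were wrong despite good controls, genomic DNA would be an obvious suspect, because the mouse genome holds roughly half a million B1 copies. However, DNA would amplify in your no-RT wells too, so negligible signal there rules it out as a meaningful contributor.

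What the controls cannot see is which RNA carries the sequence. Random hexamers copy both free polymerase III B1 transcripts and B1 elements within the introns and untranslated regions of longer RNAs, and consensus primers detect both. Embedded copies probably contribute substantially. For them to explain the whole change, their pooled abundance across many genes would have to rise severalfold against gapdh, which is a large shift, though not an impossible one. That would still be a rise in B1-containing RNA, so it limits what you can say about mechanism without undoing the measurement.

I would accept the result as a real, severalfold increase in B1-containing RNA in late tumours, reported as roughly eightfold assuming doubling, with about six- to eightfold plausible for a reasonable assay. A cDNA dilution series will give you the efficiency and refine that figure. If you go on to claim increased polymerase III transcription of B1, first look for the short transcript by northern blot or map its 5′ end.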